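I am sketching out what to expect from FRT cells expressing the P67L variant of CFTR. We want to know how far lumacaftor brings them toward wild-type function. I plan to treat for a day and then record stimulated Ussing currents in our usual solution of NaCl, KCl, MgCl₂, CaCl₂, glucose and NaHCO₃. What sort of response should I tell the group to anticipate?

There is no phosphate in that solution, and I am about to judge a corrector by current. For F508del in FRT and human airway epithelia, that combination gives lumacaftor-rescued currents some 2.5- to 4-fold below those recorded with phosphate. Wild-type does not detectably follow, so normalization should leave the gap in place. P67L is a different mutation, so I can only say that its rescue might read low, and I cannot use the F508del factor to predict a number.

A small comparison should come first. I will mount lumacaftor-treated P67L filters in parallel in Krebs-Ringer with or without 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Both versions need apical sodium and the same potassium, chloride and pH. After identical stimulation, I will add CFTRinh-172 and compare the drops. Untreated and wild-type filters will go into each solution too.

A bigger drop with phosphate would mean that this readout depends on it, and I would then use phosphate for the main experiment. I will give the group a percentage after that comparison, labeled with its buffer.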